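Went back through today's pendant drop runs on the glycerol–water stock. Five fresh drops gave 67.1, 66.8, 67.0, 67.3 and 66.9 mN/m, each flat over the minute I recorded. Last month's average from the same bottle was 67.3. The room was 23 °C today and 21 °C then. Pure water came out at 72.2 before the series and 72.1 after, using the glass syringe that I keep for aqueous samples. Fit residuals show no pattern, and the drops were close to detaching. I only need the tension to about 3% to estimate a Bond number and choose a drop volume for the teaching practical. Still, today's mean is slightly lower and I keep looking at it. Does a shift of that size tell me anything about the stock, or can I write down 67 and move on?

Write down 67 mN/m and move on. Today's five drops average 67.0 with a standard deviation of about 0.2, so the shift is 0.3 mN/m, or roughly 0.4%, well inside the 3% you need.

It tells you nothing worrying about the stock. Warming by 2 °C should lower the tension by around 0.2 to 0.3 mN/m, which covers most or all of the difference, and small calibration changes between days can easily supply the rest. Your water values are right for 23 °C and held steady across the series, while the flat traces give no sign of contamination.

For the practical, that shift changes the Bond number by about 0.4% and the volume for a given Bond number by under 1%. Record it as 67.0 mN/m at 23 °C, use the mixture's density in the calculation, and keep the bottle capped so its water content stays put.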